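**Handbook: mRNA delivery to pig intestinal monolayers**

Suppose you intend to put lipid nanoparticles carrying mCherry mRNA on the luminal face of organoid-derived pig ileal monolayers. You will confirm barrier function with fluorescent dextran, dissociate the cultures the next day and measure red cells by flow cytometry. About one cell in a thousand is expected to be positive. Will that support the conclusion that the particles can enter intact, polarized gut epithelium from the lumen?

The plan cannot support that conclusion alone, because dextran tests the seal and flow cytometry cannot tell whether a red cell belonged to the sealed layer. In human tonsil cultures exposed apically to B cells carrying Epstein-Barr virus, rare positives can rest on top of a tight monolayer. For pig cells and nanoparticles, treat this as a risk to check.

1. **Keep some inserts intact.** Fix them and label nuclei and ZO-1, since dissociation erases position.
2. **Image the full height.** Run confocal stacks from the support to beyond the topmost cell, so that both the sheet and anything on it are captured.
3. **Mark the monolayer with mCherry switched off.** This stops the signal from influencing your boundary.
4. **Classify every red cell in XZ and YZ.** Side views separate cells that overlap from above. Score a cell as integrated if it shares the junctional belt, overlying if it is above the belt with monolayer cells below, and otherwise ambiguous.
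5. **Keep the tallies apart.** Report 100 × integrated positives ÷ all integrated cells, with the other two counts alongside. Pooling can overstate entry.
6. **Examine undosed inserts.** A similar number of overlying cells suggests that they predate dosing, without excluding occasional expulsion.
7. **Examine earlier harvests and luminal washes.** Airway epithelia expel cells infected with rhinovirus or measles virus, and any comparable loss here would make the integrated count too low. Positives found first within the layer and later above it or in the wash favor delivery followed by expulsion. Positives on top throughout favor an artifact, unless expulsion precedes visible mCherry.
8. **Match the claim to the location.** If the positives are integrated, keep flow cytometry as a count of cells not yet shed and conclude that the particles enter the sheet. If they lie on top, report them separately and use steps 6 and 7 to decide whether they count.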